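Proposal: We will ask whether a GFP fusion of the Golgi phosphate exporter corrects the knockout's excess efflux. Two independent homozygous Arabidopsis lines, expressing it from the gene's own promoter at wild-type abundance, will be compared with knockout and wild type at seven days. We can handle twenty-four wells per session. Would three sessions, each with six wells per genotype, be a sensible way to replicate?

Review: A transgene is substituting for a native gene, so I checked its dose before your numbers. Excess protein can act outside its normal controls, and replication cannot remove that bias. The bacterial activator BjaR, for example, turns on its reporter without inducer when oversupplied. This exporter, when oversupplied, can cause as much phosphate loss as its absence, probably because a little reaches the plasma membrane.

That requires a surplus, however, and both your lines have wild-type abundance. These are the conditions under which efflux is a fair test of complementation.

Go ahead with the three sessions. Sow each independently, randomise well positions, and calculate medium counts as a fraction of medium plus tissue counts. Compare each line with both controls, treating session as a block, and read a return to wild-type efflux as evidence that the fusion works.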